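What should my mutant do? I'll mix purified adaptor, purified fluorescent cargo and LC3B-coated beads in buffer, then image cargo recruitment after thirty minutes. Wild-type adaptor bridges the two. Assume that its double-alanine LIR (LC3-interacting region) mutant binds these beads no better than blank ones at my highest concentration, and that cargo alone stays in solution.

Best answer: Most people would ask about sticky cargo, but yours doesn't attach to beads unaided.

A subtler issue is trusting a minimally altered protein to be inert, since activity missed in one assay can surface in another. Sugar-stripped antibodies can fail receptor-binding tests and still trigger killing by sensitive immune cells, possibly through combined weak contacts. In cells, a double-alanine mutant can lose LC3B but keep working, possibly through the other ATG8 paralogs that it still binds. Hence the advice to add a core-and-flank deletion and test all six.

For other paralogs to substitute, though, they must be present. Your tube contains only LC3B, on the very beads that the mutant doesn't bind. Expect bright rims with wild type and background with the mutant. Run them at equal concentrations and exposures, as planned.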